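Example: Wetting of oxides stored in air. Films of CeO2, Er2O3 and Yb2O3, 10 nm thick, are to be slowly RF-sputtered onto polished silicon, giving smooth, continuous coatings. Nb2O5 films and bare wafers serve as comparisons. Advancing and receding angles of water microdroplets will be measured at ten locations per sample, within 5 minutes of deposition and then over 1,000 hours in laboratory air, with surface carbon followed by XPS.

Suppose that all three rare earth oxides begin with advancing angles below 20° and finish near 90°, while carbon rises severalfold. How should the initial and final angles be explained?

A freshly sputtered oxide exposes polar metal and oxygen sites that rapidly hydroxylate and bind water, so a low angle is expected. Airborne organics arrive more slowly, typically building a layer roughly a nanometre thick over hours to weeks. Five minutes allows some adsorption, but that would raise the initial angle and so cannot explain values below 20°. By 1,000 hours, coverage should be approaching saturation.

The silicon could matter if water sensed it through the film. However, hydrogen bonding and acid–base interactions act over a few tenths of a nanometre, and van der Waals energy falls approximately with distance squared. Taking a rough Hamaker constant of 10⁻¹⁹ J, the contribution across 10 nm is about 0.03 mJ/m², whereas moving from 20° to 90° requires a change of nearly 70 mJ/m². The substrate is negligible beneath a continuous film, and it does not change with time.

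The initial angles therefore show that the clean, hydroxylated oxides are intrinsically hydrophilic. The final angles reflect adsorbed airborne hydrocarbons masking those polar sites, consistent with the rising carbon. Some of that carbon may be carbonate, which is polar and distinguishable by XPS, so the hydrocarbon component should track the angle best.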